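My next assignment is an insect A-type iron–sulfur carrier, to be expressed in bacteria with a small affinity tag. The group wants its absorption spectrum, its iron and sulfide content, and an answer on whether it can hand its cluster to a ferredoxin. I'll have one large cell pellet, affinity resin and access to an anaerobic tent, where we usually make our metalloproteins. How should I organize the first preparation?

I shouldn't stake the whole pellet on the tent. His-tagged mouse ISCA1 can precipitate under anaerobic conditions, possibly through marginal solubility, yet in air it purifies with an almost full complement of transferable [2Fe–2S] cluster. Its paralog ISCA2 comes through anaerobic purification loaded. My protein could resemble either one.

I'll start by dividing the pellet equally between the tent and the bench. Both portions get the same buffer composition, lysis volume, amount of resin, temperature and timetable, so that I really am comparing atmospheres.

After elution I'll spin both samples, note any precipitate, and measure protein, iron and acid-labile sulfide in the supernatants. I'll record UV-visible spectra, using a sealed cuvette for the tent sample, and scale them to protein concentration.

Band positions and shapes get my attention before any yield figure. Air can turn a [4Fe–4S] cluster into [2Fe–2S], or shift a cluster onto other cysteines, and still leave a well-loaded protein. For an ambiguous overlay, I'll add resonance Raman or Mössbauer spectroscopy.

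Should the bench portion be the sole survivor, I'll need another view of its cluster. I can grow induced and uninduced cultures on ⁵⁷Fe and compare their whole-cell Mössbauer spectra to learn what the carrier holds before lysis.

The ferredoxin assay gets its own choice of atmosphere. I'll run it in the tent, since air-purified ISCA1 donates its cluster anaerobically and mine may too. Even for ISCA1, different groups get different loading and transfer, so I'll test both on the batch I actually use.

That fixes my rule for scaling up. With unlike spectra, I use the tent. With like spectra, I use whichever route delivers more soluble holoprotein. With only a bench sample, I work in air once its cluster type is confirmed.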